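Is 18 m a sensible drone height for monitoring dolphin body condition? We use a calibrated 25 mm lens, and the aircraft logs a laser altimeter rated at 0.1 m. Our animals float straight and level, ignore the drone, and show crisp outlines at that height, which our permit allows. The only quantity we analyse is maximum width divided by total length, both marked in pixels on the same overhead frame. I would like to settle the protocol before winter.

Yes, stay at 18 m. Low flights become a problem when laser height converts pixels into metres. Tilt and poor returns over water can then produce errors several times the altimeter's rating, making 40–50 m a better choice for absolute length with a lens like yours.

You are dividing two distances from one frame, so any error in scale multiplies both equally and cancels. What remains is mainly posture and edge marking, and the extra pixels help with the edges, especially across the narrow width. Choose sharp frames of straight animals and calculate your ratios as planned.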